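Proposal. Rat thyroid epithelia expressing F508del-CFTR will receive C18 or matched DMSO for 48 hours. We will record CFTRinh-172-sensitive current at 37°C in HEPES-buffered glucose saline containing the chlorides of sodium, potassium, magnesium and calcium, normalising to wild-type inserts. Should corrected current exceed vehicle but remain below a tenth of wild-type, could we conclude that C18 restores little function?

Review. Solvent effects would be most readers' concern, but the matched DMSO covers them.

Mine is that a compromised system is being ranked against a healthy one in a stripped-down solution. An omission can handicap the needier of the two alone. E. coli with weakened citrate synthase, for example, makes less mevalonate than wild type until amino acids are supplied, and then makes more. Your saline has no phosphate, so you could attribute the bath's limitation to C18.

Corrector-rescued F508del current falls without phosphate, probably because the channel opens less readily. Wild-type current does not, so your normalisation preserves the underestimate. Please add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both baths, and reduce KCl to offset the 4.9 mM potassium. Keep apical sodium too, or the phosphate will not help.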